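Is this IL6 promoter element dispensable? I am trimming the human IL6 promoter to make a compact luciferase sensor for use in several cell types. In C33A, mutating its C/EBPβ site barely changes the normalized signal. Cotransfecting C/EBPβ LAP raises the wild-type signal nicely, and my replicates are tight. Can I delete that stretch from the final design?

Keep it until you have tested cells known to use such sites. C33A can be indifferent to activating C/EBPβ site mutations that reduce HPV reporters about fourfold in HeLa or keratinocytes. Its deficiency in the SWI/SNF ATPases BRM and BRG1 may be responsible. Your LAP result does not clear the line, because flooding cells with the factor may raise transcription indirectly.

Check BRM, BRG1 and the LAP/LIP isoform balance in the cells where the sensor will be used. Then compare your two plasmids in those cells, HeLa and C33A, alongside a validated activating-site mutant and its parent. Run several DNA doses with constant normalizer, and compare areas under the curves within each line.

If your mutation prevents binding in vitro and lowers activity elsewhere, the element matters in some hosts and should stay. Consider deletion only where the control mutant drops and your own ratio's 90% confidence interval lies within a preset equivalence margin.

The HPV evidence is limited and not consistent across labs, so let this comparison supply the number for IL6.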